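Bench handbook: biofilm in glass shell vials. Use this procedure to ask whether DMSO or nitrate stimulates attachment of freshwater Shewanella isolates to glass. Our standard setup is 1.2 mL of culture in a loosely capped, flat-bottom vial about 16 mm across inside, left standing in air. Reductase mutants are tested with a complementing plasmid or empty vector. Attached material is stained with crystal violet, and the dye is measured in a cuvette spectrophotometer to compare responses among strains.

1. **Include wild type and mutant without plasmids.** Run them beside both empty-vector strains and the complemented mutant, with and without acceptor. They test the gene and show whether the vector or selection shifts the baseline, which must be checked for each isolate.

2. **Photograph stained, dried vials from the side and underneath before eluting.** Score the base and the meniscus ring separately. This is the most important step, because anaerobic respiration can add biofilm mainly at the base, while an empty vector can swell the ring enough to obscure a twofold effect. When the ring holds nine tenths of the untreated stain, even a tripled base adds only a fifth to the total.

3. **Decide how to extract.** Whole-vial elution is adequate for modest rings or large effects. Continue below if rings dominate or differ among strains, because unchanged totals are then inconclusive.

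4. **Pilot steps 5–7 on spare vials.** The separation and these scaled volumes are untested. The base should come clean, the ring should survive, and the fractions should add up to parallel vials eluted whole. If they do not, quantify the base from images.

5. **Elute the base first.** Deliver 300 µL of 30% acetic acid without touching the wall. Cap the vial and leave it still for 15 minutes, since swirling could dissolve the ring. Transfer everything into 300 µL of solvent.

6. **Elute the wall.** Add 1.5 mL of solvent so that the ring is submerged, wait 15 minutes, and withdraw 600 µL.

7. **Read both at 590 nm in suitable low-volume cuvettes.** Subtract identically processed blanks, then multiply by dilution factor and extraction volume: 2 × 0.3 mL for the base and 1 × 1.5 mL for the ring. This makes the fractions comparable.

8. **Compare base, ring and total responses across strains.** Fix the primary measure beforehand to avoid selecting the most favorable result.

9. **Assay dimethyl sulfide or nitrite.** Staining alone cannot show that complementation restored respiration.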